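In the diatom *Phaeodactylum tricornutum* CCMP 632, with resident bacteria kept low by antibiotics, four days of growth on agar containing 5% LB broth more than doubles both the cell harvest and the colonies obtained per cell when plasmids are then transferred from *E. coli* by conjugation. Reserving LB for the mating plates, on the reasoning that a photosynthetic alga has no use for it, therefore costs over half the colonies.

A possible explanation is that LB changes diatom physiology, although it could instead act through the resident bacteria. The procedure is the same either way.

1. Prepare 1% agar plates with half-strength L1 seawater medium (½×L1) and 5% LB.
2. Grow the diatoms on these for four days at 18°C with 14 hours of light daily, then resuspend at 5 × 10⁸ cells/mL.
3. For a workable mating recipe, use donor *E. coli* carrying your plasmid and the helper plasmid pTA-MOB. Grow 50 mL to an OD600 of 0.8–1.0 and resuspend in 600 µL SOC medium. Mix 200 µL each of donor and diatoms, spread on fresh plates from step 1, and incubate for 90 minutes at 30°C in darkness.
4. Allow two days of recovery under growth conditions. In 12-well matings, this gives about three times as many colonies as one day, while immediate selection gives almost none.
5. Resuspend in L1 and spread a portion on LB-free ½×L1 agar with 20 µg/mL phleomycin, if that matches your plasmid's resistance marker. Grow for 7–10 days.

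The gain isn't established for other strains or species, or for bacteria-free, untreated or heavily contaminated cultures. Because LB can also feed contaminants, check these cases first. If you are changing only the plasmid or donor, simply keep the LB, though the size of the gain may differ.

To check, grow your culture for four days with and without 5% LB, in triplicate. Count the diatoms and inspect for bacteria under a microscope. Adjust both groups to the same diatom density and mate them on LB-containing plates with one donor batch. A no-donor control should give no colonies. If LB causes bacterial overgrowth or gives fewer colonies, use plain agar, or clean the culture and retest. Otherwise, keep LB if it gives more cells or colonies. If there is no difference, use either medium.

Plain growth plates are fine when they already give the few clones you need, and they are the right choice when an experiment requires defined medium or strictly photosynthetic growth. Otherwise, grow antibiotic-maintained CCMP 632 with 5% LB before mating.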